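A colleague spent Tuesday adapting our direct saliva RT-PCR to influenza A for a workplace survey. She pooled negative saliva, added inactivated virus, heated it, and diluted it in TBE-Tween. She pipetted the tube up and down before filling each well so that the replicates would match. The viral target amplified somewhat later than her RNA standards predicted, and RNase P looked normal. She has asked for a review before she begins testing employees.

The most important change is to stop mixing before each transfer. Resuspending saliva can delay amplification enough to cause false negatives, probably because inhibitory particulates enter the reaction. Her pool also hides differences between donors. The evidence for letting samples settle is limited, comes from SARS-CoV-2, and is mixed across laboratories, so she should check it for influenza as follows.

1. Set a Ct cutoff from the assay's own standard curve and detection limit. Confirm that each primer set works in saliva, since success on purified RNA does not guarantee this.
2. Spike a few dozen individual negative salivas with inactivated virus at about a million genome copies per mL, before any processing.
3. Heat them at 95 °C for 30 minutes and cool the closed tubes. Add an equal volume of 2× TBE-Tween, mix, and divide each sample in two.
4. Leave one portion upright and undisturbed at room temperature for at least five minutes. A brief spin should replace this wait only after its own validation.
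5. Add 5 µL of the upper liquid to 15 µL of master mix, in replicate, without touching the sediment or mixing between wells. If the sediment lifts, let it settle again.
6. Load the other portion freshly mixed, also in replicate.
7. Compare detection rates and calculate the delay as observed Ct minus expected Ct. At full efficiency, apparent fold loss is 2 raised to the delay, so five cycles means 32-fold.

She should expect some misses even with settling. Normal RNase P does not exclude interference with the viral target, and neither does a clear-looking sample. A separately spiked aliquot is a more direct check. When that spike fails, or influenza is suspected despite a negative result, she should extract RNA or obtain a swab. Further dilution and extra heating are not dependable rescues.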